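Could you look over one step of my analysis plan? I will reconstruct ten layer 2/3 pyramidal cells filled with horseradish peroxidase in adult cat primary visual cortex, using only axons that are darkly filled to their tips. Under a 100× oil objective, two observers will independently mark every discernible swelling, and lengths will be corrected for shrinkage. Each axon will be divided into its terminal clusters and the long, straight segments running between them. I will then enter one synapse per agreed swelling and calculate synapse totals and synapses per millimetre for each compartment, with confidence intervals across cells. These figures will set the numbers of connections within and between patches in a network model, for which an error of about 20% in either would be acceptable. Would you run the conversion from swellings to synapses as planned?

Dark filling to the tips makes missed branches less likely, shrinkage correction protects your lengths, and two observers reduce marking errors. Agreement cannot establish that a swelling makes a synapse, however, because both observers see the same outline and neither can resolve vesicles or a postsynaptic density.

Within the terminal clusters, that worries me little. Most well-defined boutons on these axons make one synapse. Some make two or none, and some synapses lack an obvious swelling, but these departures partly offset each other and should fit within your 20% allowance.

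Does the same conversion hold between clusters? Those long, straight trunks are often myelinated, and membrane under myelin makes no synapses. Peroxidase shows the axon's interior without reliably revealing its sheath, so a bulge caused by a mitochondrion or by fixation can pass for a bouton. True boutons are also sparser there, which makes each false one count for more. As an illustration, five nonsynaptic swellings per millimetre would add 5% to a cluster with a hundred synapses per millimetre, but 50% to a trunk with ten. On that trunk, just two per millimetre would use up your whole tolerance, and you intend to mark every discernible swelling.

The whole-axon total could thus be acceptable while the straight segments were substantially overcounted. Your model would then place too many connections between patches and make the network more diffuse than it is. Confidence intervals across ten cells would not expose this, since every cell would share the bias.

I would use one synapse per swelling for the clusters, but calibrate the straight segments before converting them. Examine randomly chosen stretches from several cells by serial electron microscopy, covering perhaps a hundred marked swellings and the shafts between them, and apply the measured ratio of synapses to swellings with its uncertainty. I expect that ratio to fall below one. I cannot say that it will miss by more than 20%, but your light microscopy cannot show that it won't.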